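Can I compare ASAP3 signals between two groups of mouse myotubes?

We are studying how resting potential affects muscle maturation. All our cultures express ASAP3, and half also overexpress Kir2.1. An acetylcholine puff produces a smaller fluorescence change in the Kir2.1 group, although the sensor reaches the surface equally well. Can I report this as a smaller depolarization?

You can't tell yet, because Kir2.1 can change the indicator itself. With substantial coexpression, ASAP3 may lose around half its response to an identical voltage step, and its midpoint moves positive. Surface labeling stays normal.

Clamp small myotubes from both groups between −120 and +80 mV. Normalize to fluorescence at −120 mV, take ΔF = F(−120) − F(+80), and calculate loss = 1 − ΔF(Kir2.1)/ΔF(control). Include cells expressing nonconducting Kir2.1-V302M. Suppression in those cells points to sensor interference, which series-resistance compensation cannot repair.

For future cultures, try hyperpolarizing with Kir2.2. Set the dose by measuring resting potential, and confirm that the optical curve barely changes. If your question requires Kir2.1, consider rEstus2s A79W, which is nearly resistant but slightly slower than its parent. To interpret existing recordings, you need a separate calibration for each group at matching channel expression.

The effect is known from overexpression in cell lines, so your clamp recordings will establish its size in muscle. Whether native Kir2.1 also affects your controls is unmeasured.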